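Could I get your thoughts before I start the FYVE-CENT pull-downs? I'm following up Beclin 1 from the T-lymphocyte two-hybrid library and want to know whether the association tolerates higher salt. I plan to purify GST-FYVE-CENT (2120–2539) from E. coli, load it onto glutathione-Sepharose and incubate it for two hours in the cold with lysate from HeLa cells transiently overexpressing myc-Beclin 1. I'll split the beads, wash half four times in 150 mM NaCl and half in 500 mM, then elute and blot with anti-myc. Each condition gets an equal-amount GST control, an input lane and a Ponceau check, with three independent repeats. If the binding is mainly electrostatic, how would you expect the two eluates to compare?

Beclin 1 is captured before the beads are split, so both halves start with the same bound amount. It can then remain on the bait, leave in the washes or leave with detached bait. The last route would mimic salt sensitivity, but GST binding to glutathione tolerates 500 mM NaCl well, and Ponceau would reveal any substantial loss. Beclin 1 stuck to the resin or GST would appear in the matched controls.

Truncation and overexpression could favour an association that is weaker between the native proteins. That limits extrapolation to cells, but both halves contain the same constructs, so it cannot create the difference between washes.

Higher salt screens charge interactions and generally speeds dissociation. Released Beclin 1 is discarded at each of four washes, so losses accumulate. Only an unusually slowly dissociating complex would hide its salt sensitivity.

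If binding is mainly electrostatic, the 500 mM eluate should show a markedly weaker myc-Beclin 1 band than the 150 mM eluate, possibly approaching GST background, with similar bait in both. The missing protein should be in the high-salt washes. Similar bands would instead indicate that the preformed complex tolerates these washes.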